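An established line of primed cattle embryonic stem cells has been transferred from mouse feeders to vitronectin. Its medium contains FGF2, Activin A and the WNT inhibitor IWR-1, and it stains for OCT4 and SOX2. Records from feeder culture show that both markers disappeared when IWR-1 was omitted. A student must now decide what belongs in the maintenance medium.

**1. Why do the records leave the decision open?**

They describe cells living beside fibroblasts, which are the suspected source of the WNT that IWR-1 opposes. Removing the fibroblasts may remove the need, so the requirement must be tested afresh.

**2. What should the student set up, and what is expected?**

She should add a second adapted line and cross the presence or absence of 2.5 µM IWR-1 with that of 3 µM CHIR99021, a WNT agonist. Feeder cultures deprived of IWR-1 serve as positive controls. After four to five passages, she should score growth, OCT4 and SOX2. On vitronectin, the markers should survive everywhere except in CHIR99021 alone. The agonist distinguishes a culture with little WNT from cells unable to respond to it.

**3. Would that pattern justify abandoning IWR-1?**

It would support only short-term omission without feeders. Experience elsewhere is inconsistent, so she should check each line, then confirm extended stability, karyotype and ability to differentiate. IWR-1 stays for derivation, feeder culture and any line that loses markers without it.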